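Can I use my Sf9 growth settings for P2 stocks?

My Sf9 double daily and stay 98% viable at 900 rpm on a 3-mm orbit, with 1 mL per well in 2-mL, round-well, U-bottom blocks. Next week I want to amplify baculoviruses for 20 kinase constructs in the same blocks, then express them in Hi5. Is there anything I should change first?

Yes, go up to about 1,200 rpm for both amplification and expression. Infected Sf9 swell, and a 25% wider cell sinks roughly 1.6 times faster, so your healthy cultures cannot vouch for 900 rpm. At 800-1,000 rpm, expect infected Sf9 and Hi5 to settle, giving uneven stocks and poor growth. Don't ease off for fear of shear.

This figure comes from a single lab, so check it on Hi5 and swollen Sf9. Sample the upper liquid immediately after stopping, then resuspend and sample again. If the second cell count is higher, they were settling.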